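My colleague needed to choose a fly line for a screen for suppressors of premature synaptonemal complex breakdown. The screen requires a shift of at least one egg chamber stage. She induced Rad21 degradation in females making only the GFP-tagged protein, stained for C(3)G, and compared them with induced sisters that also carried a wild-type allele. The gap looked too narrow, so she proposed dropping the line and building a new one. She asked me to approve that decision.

Most people would start with those sisters, since null/+ flies are normal. But the sisters incorporate tagged cohesin and then lose it, which can destabilize the complex and hide about half the effect. The line may be perfectly usable.

Score the sisters as a partial-loss group. Remeasure the shift against females of the experimental genotype lacking the degrader, using about 30 ovarioles each and a Mann-Whitney test, and base the decision on that shift. Other labs report mixed outcomes, so also check your heterozygotes with and without induction.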